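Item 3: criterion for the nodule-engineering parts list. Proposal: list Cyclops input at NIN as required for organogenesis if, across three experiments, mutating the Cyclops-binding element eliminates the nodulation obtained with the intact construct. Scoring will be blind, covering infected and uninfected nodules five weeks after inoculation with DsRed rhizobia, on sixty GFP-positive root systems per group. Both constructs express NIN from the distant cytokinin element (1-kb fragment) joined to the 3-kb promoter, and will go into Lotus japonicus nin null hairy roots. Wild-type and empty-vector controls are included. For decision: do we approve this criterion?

The signal of interest starts with rhizobial perception, passes through Cyclops to NIN, and ends as a counted nodule. Where could it be lost or rerouted along the way?

Failed transformation is an unlikely explanation for a blank result with sixty GFP-positive root systems per group and three experiments. The empty vector reveals any background nodulation, while the intact construct shows that rescue is possible. Could organs form but go uncounted because bacteria never enter them? Scoring uninfected nodules covers that, and blinding protects the marginal calls.

The less protected step is transcription. In the chromosome, NIN receives input across tens of kilobases of upstream sequence. Cyclops acts near the gene, while cytokinin signalling acts through the distant region to drive expression in the dividing inner root tissues. The construct keeps just one kilobase of that region and three of the promoter, at an artificial spacing. Any omitted sequence that strengthens the cytokinin response or provides a parallel route is missing from both groups.

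What would follow if the shortened cytokinin element were too weak to work alone? Cyclops input could lift NIN above the threshold for organogenesis, so the intact construct would nodulate and the mutant would not. The criterion would be met in every replicate, even if the native gene could make nodules without that input. Successful rescue cannot exclude this, since it shows only that the retained pieces suffice together. Nor can the wild-type control, whose Cyclops element is intact.

This is a risk rather than a demonstrated defect, but it has biological support: Lotus cyclops mutants still initiate nodule primordia, and activated cytokinin signalling can induce nodules without rhizobia. A parts list could therefore record as essential something that merely compensates for trimming.

We should not approve the criterion as worded, because it establishes a requirement only within this construct. Make the general listing depend on disrupting the same element at the native NIN locus, with the same scoring. If organogenesis disappears there, list the input as required. If nodules form, even uninfected ones, list any dependence as construct-specific.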